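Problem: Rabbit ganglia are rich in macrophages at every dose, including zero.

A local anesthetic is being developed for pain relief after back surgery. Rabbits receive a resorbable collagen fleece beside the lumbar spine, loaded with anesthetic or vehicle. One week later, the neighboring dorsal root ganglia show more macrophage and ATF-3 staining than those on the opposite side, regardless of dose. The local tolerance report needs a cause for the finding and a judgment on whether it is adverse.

A report that files this under "surgical trauma" risks charging the operation with a response to the product itself. Zero-dose animals still carry fleece, and vehicle-soaked collagen can attract macrophages into neighboring neural tissue, probably without contact. An operation with nothing implanted may give equally strong ATF-3 staining and a smaller infiltrate, so that marker does not clear the fleece.

Remedy: Above all, add rabbits that undergo the same dissection and are closed without an implant. Run them alongside the vehicle and anesthetic groups. The opposite side is a useful baseline, but it has not undergone that dissection.

Schedule collections near day 1 for injury markers, day 3 for inflammatory transcripts and day 7 for macrophages. Using a macrophage antibody validated in rabbit, count cells per unit area of ganglion and of nerve. Do not substitute bulk CD68 mRNA, which may show only a trend.

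Work out three differences for every readout:

- The operation contributes the no-implant value minus baseline.
- The implant contributes the vehicle-fleece value minus the no-implant value.
- The anesthetic adds the medicated-fleece value minus the vehicle-fleece value.

Interpretation: When the second difference is near zero for ATF-3 but positive for macrophages, trauma does not account for the whole infiltrate. Before grading it adverse, compare its onset with pain behavior and inflammatory gene expression. A late infiltrate in otherwise quiet tissue may reflect resorption or repair.

If no animals can be added, record an increase in all implanted groups with no detectable anesthetic effect. List the vehicle-soaked fleece as a likely contributor that this design cannot distinguish from surgery.

Limits: This guidance rests on sparse rat evidence, so confirm the magnitude and timing for your species and fleece. Placement inside the disc space may behave differently. Separating collagen from vehicle takes a saline-soaked fleece, and testing a drug–carrier interaction takes anesthetic without fleece.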